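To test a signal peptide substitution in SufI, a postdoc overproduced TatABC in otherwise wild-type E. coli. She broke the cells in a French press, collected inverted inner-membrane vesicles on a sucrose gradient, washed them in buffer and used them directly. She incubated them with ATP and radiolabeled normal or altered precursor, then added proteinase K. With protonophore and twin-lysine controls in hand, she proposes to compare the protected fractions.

Her comparison can go ahead as proposed. Tat vesicles need the glycolipid MPIase added back when they are rebuilt from detergent extracts or purified subunits, because too little ends up in the new bilayer. Hers were never solubilized, and the strain regulates MPIase synthesis normally, so they retain their own supply and need no fusion step. For each substrate, she should divide protected protein, whether mature or precursor-sized, by input and correct for loading. Provided her negative controls are near background, those fractions show how the substitution affects transport.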